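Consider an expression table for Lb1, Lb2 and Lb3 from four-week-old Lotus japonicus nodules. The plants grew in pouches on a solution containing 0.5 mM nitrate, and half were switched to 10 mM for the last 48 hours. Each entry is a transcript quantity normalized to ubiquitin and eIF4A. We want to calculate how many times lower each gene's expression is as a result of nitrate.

Let Z be a gene's expression without nitrate and H its expression after the high dose. The quantity we want is Z/H.

The table instead supplies L, the expression on low nitrate. Although that concentration allows nodules to form, it can remove a fraction f of the transcript, giving L = Z(1 − f). For the same treated endpoint, it follows that:

L/H = (Z/H) × (1 − f).

After two days at 0.5 mM, expect f to approach two-thirds for Lb1, and to be near half for Lb2 and a third for Lb3. The obvious ratio therefore shrinks each response by a different factor, distorting comparisons between genes.

Because L and H cannot determine Z, we must measure it. Raise inoculated plants without nitrogen, give separate groups 0, 0.5 and 10 mM nitrate for the final 48 hours, and harvest together. Report Z/H and calculate f = 1 − L/Z for each gene.

This f describes a brief exposure. Its value under continuous feeding is uncertain, so include a continuously fed group before reinterpreting the original table.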